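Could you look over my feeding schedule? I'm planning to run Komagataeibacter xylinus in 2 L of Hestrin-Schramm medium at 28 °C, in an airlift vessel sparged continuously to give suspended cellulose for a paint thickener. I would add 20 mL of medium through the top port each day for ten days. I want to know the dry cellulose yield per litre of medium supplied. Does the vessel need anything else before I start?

Your vessel is suitable as it stands. Adding medium from the top causes trouble when this organism is grown in still liquid and the goal is one thick piece. There, as little as 1 mm daily submerges the surface pellicle and produces unbonded sheets, and the remedy is 1 mm stainless steel mesh fixed at the starting liquid level. Your airlift keeps the broth circulating and the cellulose suspended, so there is no surface pellicle for a mesh to hold up.

1. Leave room for the extra 200 mL, as well as for foam.
2. Add each 20 mL aseptically with the air running, and record it.
3. At the end, collect all the cellulose, including any caught on the walls and fittings.
4. Remove cells with your usual dilute alkali wash, rinse to neutral pH, and dry to constant mass.
5. Divide that mass by 2.2 L, which is the starting volume plus the ten feeds.

Go ahead with the schedule you have, and install no mesh.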